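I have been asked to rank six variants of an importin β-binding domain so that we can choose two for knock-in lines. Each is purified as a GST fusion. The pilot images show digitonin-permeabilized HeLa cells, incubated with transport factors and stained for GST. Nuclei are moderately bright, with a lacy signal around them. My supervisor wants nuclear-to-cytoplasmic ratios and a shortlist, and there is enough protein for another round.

Before ranking anything, I need to explain that lace. Soluble cargo should have washed away, so this is probably protein stuck to cytoplasmic remnants. A variant that doubles my denominator will appear to import half as well. I could end up selecting for stickiness.

I will repeat the assay with 0.01% Triton X-100 in the transport mix. My instinct is to protect the envelope and use 0.1% BSA instead, but this trace of detergent can suppress sticking while nuclei still exclude antibodies and accumulate cargo. The BSA fallback is a full 1%, and it may clean up slightly less well.

Support for this is only qualitative, so I will first image no blocker, 1% BSA and Triton identically. After the full hour, anti-PARP applied without further permeabilization must leave nuclei blank, while staining a 0.25% Triton control. I also need exclusion of a cargo-sized dextran, dependence on receptor and energy, and retention without export factors. Leakage would mean less Triton or switching to BSA. The shortlist will come from the cleanest condition that passes.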